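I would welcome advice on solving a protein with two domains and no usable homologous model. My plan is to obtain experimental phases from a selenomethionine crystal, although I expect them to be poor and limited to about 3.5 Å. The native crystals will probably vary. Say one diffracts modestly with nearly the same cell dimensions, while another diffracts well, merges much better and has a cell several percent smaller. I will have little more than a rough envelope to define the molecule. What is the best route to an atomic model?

Non-isomorphous crystals sample the same molecule's transform at different points, so requiring their densities to agree adds phase information. This is the basis of cross-crystal averaging, and it depends on superimposing the molecule correctly between cells. Resolution and Rmerge do not tell you whether you can do that.

The choice of partner therefore matters most. With one two-domain protein in a cubic lattice, a roughly 4 Å native with an edge 1–2% longer improves a weak map enough to identify a domain. A 3 Å native with an edge about 6% shorter is reported to yield maps that cannot be interpreted. A hinge twist or a bad starting operator might be responsible, but neither has been shown to be.

First, take your close-cell native, even if its Rmerge is double the other's. Make sure it is still non-isomorphous, or it will add little. Look for high multiplicity and good I/σ in the outer shell, because the advantage has not been demonstrated with weaker data.

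Second, turn your envelope into a mask, assume a starting operator and average. Since the pattern may not carry over to your protein, repeat the identical protocol with the sharp native and with no partner. Continue with the better connected averaged map if it beats the unpartnered one. If both fail that test, examine indexing, hand, mask and starting phases before invoking moving domains.

Third, assign the domains, accepting that one may fit badly. Completing the model will take the high-resolution data.

Fourth, if the close cell wins, search the smaller cell by molecular replacement with each domain's averaged density in turn. A well-modelled domain is placed confidently by density or coordinates. For a poorly modelled one, density can give a marginal hit where crude coordinates miss.

Finally, try a marginal top hit, with Z near 6, if its rotation and translation bring it close to the confident solution. Combine the phases, and commit to building only when you can interpret both domains.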